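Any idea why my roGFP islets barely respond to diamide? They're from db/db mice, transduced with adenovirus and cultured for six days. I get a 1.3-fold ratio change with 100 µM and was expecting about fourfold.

My best bet is that 100 µM diamide isn't saturating the sensor. Intact islets consume it and keep regenerating glutathione, especially in high glucose. Also, fourfold usually describes the span from fully reduced to fully oxidized, so the rise from baseline can be much smaller. The next likeliest explanation is that the sensor is already substantially oxidized, which is plausible in db/db islets after virus and six days of culture.

One calibration should separate these. Record a baseline in about 3 mM glucose, add 100 µM diamide, then raise it to 1 to 2 mM until the ratio plateaus. Wash thoroughly and apply 10 mM fresh DTT for about ten minutes, keeping the acquisition settings fixed.

If the higher dose gives a large rise, you simply needed more oxidant. Aldrithiol at 200 to 500 µM is a good alternative. If diamide adds little but DTT drops the ratio far below baseline, the sensor started out oxidized. In that case, image 48 to 72 hours after transduction, use less virus and pick small islets without dark centres. Run lean controls alongside before attributing it to diabetes.

If the whole span stays below about twofold, suspect background. Adenovirus mostly reaches the outer cell layers, while the entire islet contributes autofluorescence, particularly with 405 nm excitation. Image untransduced islets through the same treatments, subtract background from each channel before dividing, and measure only clearly expressing cells, ideally by confocal. Check for saturated pixels too, since they also compress the response.

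Should the range remain poor, repeat the calibration on dispersed islet cells or a cell line. A good response there points to penetration or background in whole islets, while a poor one points to the optics or construct. Once it works, finish each experiment with both calibration steps so you can report the degree of oxidation.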